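Dear student,

When mutant flies outlive their controls, it is tempting to announce a longevity gene. Yet the control stock may simply be dying early, probably from an unnoticed virus passed on in faeces. Repeating the comparison only repeats the error.

Wheat geneticists locate DNA markers by their absence from lines lacking part of a chromosome. One standard line retains some supposedly deleted markers, possibly on another chromosome, so they get mapped wrongly. In both fields, a trusted stock's oddity passes for a finding.

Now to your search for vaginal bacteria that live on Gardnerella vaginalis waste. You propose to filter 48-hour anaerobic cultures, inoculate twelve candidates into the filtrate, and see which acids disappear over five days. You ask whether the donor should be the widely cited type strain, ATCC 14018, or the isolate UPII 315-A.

Your donor is trusted just as those flies and that wheat are. Anything it fails to supply cannot disappear, so a real consumer would be scored as indifferent. Unlike an infection, though, a damaged gene cannot be washed away.

Take UPII 315-A. Like other Gardnerella, it secretes formate, which an Eggerthella-like vaginal anaerobe consumes. The type strain secretes none detectably, probably owing to a premature stop codon in its pyruvate formate-lyase gene, and no number of citations makes up for that. Before filtering litres, check that your donor's genes for each acid are intact, and measure those acids in triplicate at 48 hours against uninoculated medium.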